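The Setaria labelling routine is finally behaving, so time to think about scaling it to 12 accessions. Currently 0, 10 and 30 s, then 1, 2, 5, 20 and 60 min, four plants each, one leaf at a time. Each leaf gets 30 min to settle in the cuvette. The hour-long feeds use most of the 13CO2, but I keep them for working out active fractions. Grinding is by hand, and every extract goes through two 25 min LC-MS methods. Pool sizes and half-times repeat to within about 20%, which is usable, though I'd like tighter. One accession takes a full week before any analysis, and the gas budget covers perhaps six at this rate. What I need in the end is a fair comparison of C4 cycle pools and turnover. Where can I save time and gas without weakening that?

Drop the routine 60 min feeds. They take two thirds of your gas, and can overstate active malate by including slowly labelled, non-photosynthetic pools. Instead, add 5 and 20 s points and, for each accession, regress percent unlabelled malate on percent unlabelled aspartate across individual 0 to 20 s samples. Active malate (%) is 100 minus the intercept. This assumes both active pools label at similar rates and may not hold everywhere, so first compare it with malate's fitted fast phase and hour-long feeds in two contrasting accessions.

Settling takes 16 hours per accession, so settle the next leaves in two spare cuvettes on ordinary air under matched conditions. Grind frozen samples in a chilled ball mill, and run the second LC-MS method only where you need its metabolites.

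Keep the early points and all four plants. Run one replicate of every accession per block, randomising the order, with a pooled extract in each batch. Adding internal standards at extraction may tighten that 20%.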